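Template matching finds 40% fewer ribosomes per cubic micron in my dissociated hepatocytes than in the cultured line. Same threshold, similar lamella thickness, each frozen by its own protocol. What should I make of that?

I wouldn't call it biological yet, because the same threshold doesn't guarantee the same detection rate in differently prepared samples. I'd consider these explanations in order:

- You may be missing more ribosomes in the hepatocytes. Cryoprotectant, especially glycerol, or denser cytoplasm lowers contrast and matching scores, even in perfectly vitreous ice. Compare the freezing media and score histograms, then set thresholds for equal precision and correct for missed particles.
- The volumes may not be comparable. Hepatocytes are rich in mitochondria, glycogen and lipid, so count per volume of available cytosol, excluding roughly 30 nm at each damaged lamella face.
- Preparation may have changed the concentration. Swelling after dissociation dilutes ribosomes, while hypertonic medium concentrates them. Check osmolality, viability and cell diameter, since a 19% larger diameter alone would explain your result.
- The difference may be real, as proliferating lines can be richer in ribosomes than quiescent cells.

The quickest test is to hand-pick a few cytosolic regions in about five denoised tomograms per group, with the matches hidden, and see what fraction template matching recovered. If the gap disappears in the manual counts, it was detection. If it persists, or the hepatocytes are too faint to count, freeze both using one protocol and compare per-cell densities across about three preparations. Use the lowest cryoprotectant concentration that reliably vitrifies both, since any excess costs contrast.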